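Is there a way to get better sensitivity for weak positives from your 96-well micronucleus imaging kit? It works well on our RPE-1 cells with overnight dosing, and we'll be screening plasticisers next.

Yes. The biggest gain is likely to come from longer exposure, because micronuclei need a mitosis to form and overnight dosing gives RPE-1 cells one cycle at most. I'd make these changes in order:

1. Treat for 1.5 to 2 cycles, usually 30 to 48 hours, seeding so that controls stay below about 80% confluence. If cells arrest, try 24 hours of treatment and 24 hours of recovery.
2. Score at least 4,000 to 6,000 cells per concentration across three or more wells, and repeat on separate days. Extra vehicle wells tighten the baseline.
3. Space concentrations about 1.5-fold apart, up to roughly 55% cytotoxicity or the first cloudiness or droplets, since weak responses often occupy a narrow window.
4. Check detection against a few hundred cells scored by eye, then lock the settings. Include a barely positive dose of mitomycin C to show whether sensitivity has improved.

For plasticisers, make stocks in glass, keep DMSO constant at 0.5% or less, and premix in complete medium, as many stick to plastic. Include a handling blank for labware contamination. With phthalates, test the monoester metabolites or add a short S9 treatment, because RPE-1 cells have little metabolic capacity.

If responses remain borderline, p53-deficient RPE-1 cells arrest less readily, though hits need confirming in TK6 cells or lymphocytes. Expect many plasticisers to be true negatives.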